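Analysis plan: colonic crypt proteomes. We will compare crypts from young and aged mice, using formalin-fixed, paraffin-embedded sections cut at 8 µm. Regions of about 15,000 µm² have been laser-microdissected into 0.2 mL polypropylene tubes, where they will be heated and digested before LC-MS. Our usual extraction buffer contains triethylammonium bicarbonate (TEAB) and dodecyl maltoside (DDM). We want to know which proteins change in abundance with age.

We will use the usual buffer, including its DDM.

Removing the detergent would be appropriate if the tissue were processed in droplets hanging from a Teflon chip. That surface probably adsorbs little protein, and adding DDM there tends to reduce identifications. Laboratories differ on this effect, so anyone adopting such a chip should compare matched regions with and without detergent.

Our crypts stay in polypropylene tubes throughout heating and digestion. The walls can capture a substantial share of such a small sample, and DDM limits that loss. The reason for including it therefore stands.

Both age groups will receive the same batch of buffer and the established heating and digestion programme. Reagent blanks and empty-membrane blanks will accompany each batch, and injection order will be randomised. After reviewing identifications, missed cleavages and replicate variation, we will normalise log intensities and average regions within each mouse. Age effects will be tested with the mouse as the unit of replication, at a 5% false discovery rate.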